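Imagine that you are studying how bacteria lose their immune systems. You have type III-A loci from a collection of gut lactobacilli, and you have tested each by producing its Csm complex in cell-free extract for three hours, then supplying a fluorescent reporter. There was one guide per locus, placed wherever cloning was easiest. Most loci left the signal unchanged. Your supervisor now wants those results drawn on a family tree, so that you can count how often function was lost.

Every loss on that tree would depend on a negative result, and you cannot yet trust those negatives. Expressing Csm ahead of its reporter can abolish repression by a perfectly good complex. The same step makes type I-E Cascade repress better, and we do not know why they differ. You could end up drawing an evolutionary history of your pipetting schedule.

So first rerun the negatives with all the DNA added together. Into the mix go 1 nM plasmid encoding Csm, Cas6 and the array, and 0.5 nM reporter. If you use inducible T7 expression, add 0.2 nM polymerase plasmid and 0.5 mM IPTG at that same moment. Load two 5 µL wells from each 12 µL reaction and read straight away, for sixteen hours at 29°C.

Then attend to those convenient guides. An active complex may fail at a late site, so give each locus several guides complementary to early stretches of the transcript. Avoid anti-tags, the target flanks that pair with the crRNA tag and keep Cas10 switched off. Treat these design preferences as provisional. Every run also needs a nontargeting guide, a template-strand guide and a blank of mix alone.

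Your score is the targeting endpoint minus the blank, divided by the nontargeting endpoint minus the blank. Expect the template-strand score to be near one. Do three independent experiments and apply Welch's t-test. For stubborn loci, try further early targets, or perhaps a mature crRNA that bypasses Cas6, though its benefit is unproven. The timing evidence is itself narrow, and you can check it by testing a working guide under both schedules, each with its own nontargeting control.

Now label your tree. Mark repressing loci as active in extract, which establishes neither activity in the host nor whether RNA or DNA was cut. Mark the rest as unknown, because this assay alone cannot demonstrate a loss.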